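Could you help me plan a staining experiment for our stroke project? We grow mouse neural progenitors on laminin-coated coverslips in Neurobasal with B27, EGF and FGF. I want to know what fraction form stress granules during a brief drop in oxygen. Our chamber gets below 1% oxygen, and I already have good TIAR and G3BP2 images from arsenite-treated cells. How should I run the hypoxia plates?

Most people would put the cultures straight into the chamber, but Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent hypoxic granule formation. You could wrongly conclude that progenitors cannot respond. Antioxidant-free B27 leaves that pyruvate in place, and your arsenite images only validate the staining.

About an hour beforehand, rinse the cells into serum-free, high-glucose DMEM with glutamine and no pyruvate. Handle normoxic controls identically. Just before exposure, remove half the medium, then flush for ten minutes with 95% nitrogen and 5% CO2. Start with one hour in total. Fix immediately, since granules dissolve within 15–30 minutes in air.

Score double-positive cytoplasmic foci in at least 100 cells across about ten fields per condition, in triplicate. Report the percentage of positive cells and granules per positive cell.

The evidence is limited to glioblastoma cells, so first compare growth medium, pyruvate-free DMEM and that DMEM plus 1 mM pyruvate, each at both oxygen levels. The add-back distinguishes pyruvate's effect from the loss of B27 and growth factors.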